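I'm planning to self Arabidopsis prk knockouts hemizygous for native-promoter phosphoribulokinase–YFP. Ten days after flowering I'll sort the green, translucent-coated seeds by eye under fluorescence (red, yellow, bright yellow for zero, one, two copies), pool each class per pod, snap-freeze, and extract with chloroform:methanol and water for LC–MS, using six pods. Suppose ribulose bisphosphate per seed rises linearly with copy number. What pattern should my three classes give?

Let's ask what fluorescence sorting needs: light must reach the embryo and get out again, and the signal must track dosage. A mature brown coat would interfere, but ours is translucent, and red chlorophyll emission is distinguishable from YFP. Seeds within a pod are also closely matched in age. We may confuse some one-copy and two-copy seeds, but that would only narrow their gap. Erasing it would take nearly random sorting, and counts near 1:2:1 provide a rough check.

The extraction is commonly used on leaves frozen instantly in the light, because ribulose bisphosphate turns over quickly. Our seeds wait during sorting, so absolute levels may shift. Still, siblings share that handling, and with brief, consistent illumination and no class always frozen last, the ordering should survive.

So we expect red lowest, yellow intermediate and bright yellow highest, with yellow roughly halfway between and the upper step perhaps slightly compressed. Red need not be zero, since the maternal coat carries the transgene. We should divide each pool's signal by its seed count, because the yellow pool holds about twice as many seeds, and compare the classes within each of the six pods.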